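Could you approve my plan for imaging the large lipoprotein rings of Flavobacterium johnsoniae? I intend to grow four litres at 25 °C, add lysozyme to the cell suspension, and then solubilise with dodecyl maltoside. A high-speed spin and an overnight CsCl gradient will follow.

I'd change one thing. You are relying on something getting past a selective barrier, and such barriers can stop it unnoticed. Culture inserts can hide lipid transfer between cells, for instance, possibly by holding back bulky carriers.

Your barrier is the outer membrane, which may keep lysozyme from much of the wall. Undigested peptidoglycan apparently holds OmpA-like proteins in clumps that travel with the rings, so you could lose microscope time searching through debris.

Start with 1% dodecyl maltoside instead, clarify, and spin at 140,000 × g. Resuspend that pellet in detergent buffer with 0.5 mg/mL lysozyme and 5 mM EDTA, and give it 15 minutes at 37 °C. Spin it down once more before the gradient, and the liberated contaminants should pour off with the supernatant.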